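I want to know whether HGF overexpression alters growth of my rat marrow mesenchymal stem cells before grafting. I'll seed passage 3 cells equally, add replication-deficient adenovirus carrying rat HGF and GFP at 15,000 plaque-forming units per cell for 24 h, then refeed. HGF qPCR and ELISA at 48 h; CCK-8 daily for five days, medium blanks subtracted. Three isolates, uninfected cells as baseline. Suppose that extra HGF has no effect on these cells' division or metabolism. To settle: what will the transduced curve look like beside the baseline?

Your two groups differ in virus exposure as well as HGF, so the dose needs sizing up. Rat marrow stromal cells are usually transduced well at roughly 50–200 PFU per cell, and toxicity often emerges in the hundreds to low thousands. Your 15,000 is about a hundred times a typical dose. At roughly 10–100 particles per PFU, each cell faces 150,000 to 1.5 million particles for a full day.

Modest receptor expression limits uptake, but that is already reflected in the usual dose. The transduced fraction plateaus far below your input, while capsid load, vector genomes and GFP burden can keep rising. Replication deficiency doesn't prevent the resulting rounding, arrest and death. Entry takes hours, whereas doubling takes roughly one to two days, so refeeding comes too late.

The inoculum could add stress too. A well of 5,000 cells needs 75 million PFU, or 7.5 µL of a stock at 10¹⁰ PFU/mL. In 100 µL, that is appreciable storage buffer, though probably secondary to the virus. Surviving cells could still give convincing HGF qPCR and ELISA results.

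I would expect the transduced curve to fall clearly below baseline within one to three days, then stay flat or decline, even with HGF doing nothing. Late confluence in the controls might narrow the gap. Check whether 15,000 was meant to be 150, or refers to particles. Then titrate about 25–400 PFU per cell, choose the lowest effective dose, and compare against a dose-matched GFP-only virus. Those two curves should overlap if HGF has no effect.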